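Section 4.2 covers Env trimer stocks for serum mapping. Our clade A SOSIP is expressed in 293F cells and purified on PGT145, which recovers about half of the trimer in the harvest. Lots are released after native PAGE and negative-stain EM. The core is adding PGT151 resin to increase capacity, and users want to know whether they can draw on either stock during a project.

Recovery of only half the trimer leaves room for strong glycoform selection. This can alter epitopes far from the resin's binding site in lots that pass both release checks.

1. Share one harvest among PGT145, PGT151 and 2G12, with identical gel filtration. The less selective 2G12 is the reference because our established stock may itself be skewed.
2. Probe every major epitope cluster by SPR at equal capture. Checking only the apex and interface would miss CD4-site and V3-glycan changes. Both may rise with PGT151, although that expectation comes from one clade C genotype.
3. Normalize to captured mass, because no antibody signal can be assumed constant. Fabs per trimer equal (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).
4. Report plateaus and off-rates separately, since similar off-rates can conceal different occupancies.
5. Follow up differences with glycan mass spectrometry at individual sites, because pooled profiles can hide opposing changes.
6. Treat stocks as interchangeable only if the panel agrees. Otherwise, assign each project the resin that preserves its required epitopes.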